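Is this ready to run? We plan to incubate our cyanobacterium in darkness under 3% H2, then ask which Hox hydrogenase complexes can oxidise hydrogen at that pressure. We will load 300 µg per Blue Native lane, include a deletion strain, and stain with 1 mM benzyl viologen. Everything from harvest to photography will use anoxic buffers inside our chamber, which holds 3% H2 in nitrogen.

Most people would ask about oxygen damage, but your samples never meet air.

The other thing I notice is that one modest input decides which forms count as active. Weak responders can stay at background in such tests and be declared absent. In Hox inventories, chamber gas can hide even a major complex that stains under pure hydrogen, probably because the forms differ in how much they need.

That is an error only when the question is what could be active given plenty of substrate. You are asking what works at 3%, and your chamber supplies exactly that. A form needing much more belongs outside your list.

Go ahead and stain in chamber gas. Photograph until no new bands appear, discount any shared with the deletion strain, and report the rest as forms active in the gel at 3% H2.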